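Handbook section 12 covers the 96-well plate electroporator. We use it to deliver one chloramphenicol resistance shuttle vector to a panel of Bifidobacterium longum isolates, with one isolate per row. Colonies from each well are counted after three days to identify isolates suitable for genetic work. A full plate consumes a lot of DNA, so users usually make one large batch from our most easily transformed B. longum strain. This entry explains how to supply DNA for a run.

1. Verify the vector in a cloning strain, then retransform and purify it from dam⁻ dcm⁻ E. coli, because ordinary cloning strains methylate DNA.
2. Use that batch across the panel. Restriction systems differ among isolates, so another B. longum's methylation can perform worse than none, making usable isolates look untransformable.
3. Make exceptions only for donors derived from that row's isolate with methylation intact, or verified as compatible.
4. Because the penalty's frequency is unknown, test candidate donors against equal amounts of unmethylated vector in triplicate wells, with no-DNA controls.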